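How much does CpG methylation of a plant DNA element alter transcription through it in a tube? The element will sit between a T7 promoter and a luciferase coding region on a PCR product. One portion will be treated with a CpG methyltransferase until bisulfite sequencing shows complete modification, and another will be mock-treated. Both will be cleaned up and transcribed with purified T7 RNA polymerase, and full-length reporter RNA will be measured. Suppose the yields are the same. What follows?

Start with what the comparison measures. Let S(m) be reporter output when a fraction m of the element's sites is methylated. If the control has methylation b and the treated sample has methylation t, the measured ratio is R = S(t)/S(b).

A ratio near one can arise in three ways. Output may be indifferent to methylation. The baseline b may already be high enough to saturate the response. Or the enzyme may add so little that t is nearly b.

The last two possibilities matter in agroinfiltrated Nicotiana benthamiana leaves, where the reporter enters cells with their own methylation machinery and neither b nor t is given. There, as is known for one methylation-activated element, a reporter unchanged by a targeted methyltransferase can dim markedly under targeted demethylation. That is the reason for running dCas9-TET1cd in leaf tests.

Here the template is a PCR product, which is unmethylated, and it meets only a purified polymerase that cannot methylate it. Thus b = 0 throughout. The treated portion is completely modified, so t = 1. Neither a saturated baseline nor an ineffective enzyme is possible, and the ratio reduces to R = S(1)/S(0), exactly the quantity wanted. The ordinary procedure follows.

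1. Put equal amounts of the two cleaned templates into matched replicate transcription reactions.
2. Stop the reactions at the same time, while RNA is still accumulating linearly.
3. Measure full-length RNA and subtract background.
4. Divide the methylated yield by the mock-treated yield for each pair.
5. Average the log ratios, calculate a confidence interval, and convert back to a fold change.

With equal yields, report that complete CpG methylation has no detectable effect on transcription through this element in the purified reaction, and give R with its interval.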